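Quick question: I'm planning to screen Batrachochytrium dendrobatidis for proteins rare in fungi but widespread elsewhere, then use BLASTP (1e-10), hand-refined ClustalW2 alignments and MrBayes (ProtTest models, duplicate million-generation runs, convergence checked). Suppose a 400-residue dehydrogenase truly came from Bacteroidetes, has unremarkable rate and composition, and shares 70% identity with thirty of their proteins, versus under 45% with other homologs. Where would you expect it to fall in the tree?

Let's put the distances side by side. Over 400 residues, 70% identity gives us about 280 matches to the Bacteroidetes proteins, against fewer than 180 to anything else. With a simple correction for repeated substitutions, that is roughly 0.36 changes per site versus at least 0.8. We have a margin of about a hundred residues, and the close comparisons are far from saturation. Even trimming away a quarter of the alignment would leave plenty of signal.

Could the tree-building method create the grouping, or break it? Methods tend to disagree when a short internal branch competes with long branches or shared compositional bias. Here rate and composition are unremarkable, and thirty close homologs sample the relevant neighbourhood well. An artefact would need to supply dozens of consistently misleading sites, and we have nothing to generate them. Alignment at 70% identity is also easy for ClustalW2. We should get the same broad placement from likelihood or distance methods.

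Could a million generations run out before the chains mix? With many similar bacterial sequences, their fine branching order may settle slowly. But moving our protein away from that group should carry a large likelihood penalty, so the chains should find the broad placement early, and the duplicate runs and convergence checks would reveal serious trouble.

We should therefore see the dehydrogenase fall with the Bacteroidetes, apart from any eukaryotic homologs, with a posterior probability near 1 for that grouping. It will be nested among them if the sampled species bracket the donor, or sister to them if the donor branched earlier. Its exact nearest neighbour may be less well resolved.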